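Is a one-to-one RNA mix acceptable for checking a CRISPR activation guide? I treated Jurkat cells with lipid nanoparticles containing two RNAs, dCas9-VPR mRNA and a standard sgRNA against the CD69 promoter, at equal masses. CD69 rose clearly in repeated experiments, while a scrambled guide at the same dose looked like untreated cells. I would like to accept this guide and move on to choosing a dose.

Mixing equal masses is the usual starting point, and its known weakness arises with the three-RNA SAM system. There, the separate MS2-p65-HSF1 activator ends up in large excess and can switch on promoters without a targeting guide. Its mRNA then needs its own titration against a scrambled guide before anyone judges the targeting one.

Your particles contain dCas9-VPR and an sgRNA. VPR's activation domains are fused to dCas9, so there is no separate MS2-p65-HSF1 to be in surplus, and the very low proportion used for it in SAM has no bearing on your recipe. Your matched scrambled control also supports the ordinary reading, which is that activation depends on the guide.

Go ahead and accept it. Keep the one-to-one mixture, prepare a dilution series of the complete particles, and measure CD69 and viability at a consistent time. Carry the scrambled guide through at matching doses and subtract its percentage of positive cells from the targeting value. Then use the lowest total dose that gives the induction you need with healthy cells.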